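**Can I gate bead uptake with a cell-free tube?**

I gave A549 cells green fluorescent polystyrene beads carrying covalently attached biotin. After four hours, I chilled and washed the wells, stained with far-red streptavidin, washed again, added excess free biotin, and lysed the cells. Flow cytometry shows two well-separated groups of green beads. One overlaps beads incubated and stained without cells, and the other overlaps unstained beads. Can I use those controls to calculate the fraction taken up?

**Best answer**

Yes, your controls suit this experiment. Gate on single green beads, put the far-red boundary in the gap, and calculate 100 × negative beads / (negative + positive beads). Use the same gate for all wells, and report the result as a percentage of recovered cell-associated beads, since washing removed part of the dose.

Cell-free controls can fail when coculture changes how well an external particle stains. Aspergillus conidia on epithelial cells are an example. They can bind little calcofluor white while still outside, probably because their germination stalls. The signal becomes a continuum, and uptake has to be scored by position in confocal stacks with a membrane label.

Your particles are plastic, with their biotin attached in advance. They have no metabolism to suppress and need no growth to become stainable. Your positive group also sits right on its control, as expected. Keep the usual well incubated on ice throughout, in which nearly all beads should be positive, and go ahead with the flow analysis.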